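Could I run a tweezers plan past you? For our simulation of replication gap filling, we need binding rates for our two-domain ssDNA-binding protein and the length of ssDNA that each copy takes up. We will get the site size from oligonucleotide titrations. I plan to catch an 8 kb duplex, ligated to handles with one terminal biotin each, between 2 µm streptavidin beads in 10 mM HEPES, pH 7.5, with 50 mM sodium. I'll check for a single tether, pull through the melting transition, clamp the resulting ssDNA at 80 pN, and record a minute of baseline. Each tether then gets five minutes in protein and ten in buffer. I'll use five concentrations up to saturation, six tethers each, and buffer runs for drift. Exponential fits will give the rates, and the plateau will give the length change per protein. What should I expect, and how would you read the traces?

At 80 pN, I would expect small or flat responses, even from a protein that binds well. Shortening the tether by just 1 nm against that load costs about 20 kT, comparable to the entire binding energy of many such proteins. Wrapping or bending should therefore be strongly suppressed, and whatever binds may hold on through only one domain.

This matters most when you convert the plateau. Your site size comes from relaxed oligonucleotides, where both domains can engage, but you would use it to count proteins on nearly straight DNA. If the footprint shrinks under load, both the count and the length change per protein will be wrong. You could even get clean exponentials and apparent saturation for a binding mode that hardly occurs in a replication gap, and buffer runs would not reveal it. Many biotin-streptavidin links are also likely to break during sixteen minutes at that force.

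All of that assumes one strand between the beads, so where does the other go? Melting breaks base pairs, but nothing in your plan ensures that the complement leaves. If it stays attached and slack, a two-domain protein might couple it to the loaded strand, so that each carries 40 pN. Typical ssDNA elasticity gives about 0.60 nm per nucleotide at 80 pN and 0.55 at 40. You could therefore see up to 400 nm of saturable shortening with no wrapping at all.

I would attach both beads to one strand, digest the other with an exonuclease, and confirm that the bare tether follows ssDNA elasticity. Run the series near 12 pN, which also spares the linkages, and repeat saturation at a couple of higher forces. Expect modest shortening that probably shrinks with load. Take the on-rate from observed rate against concentration and the off-rate from washout. Convert only these single-strand plateaus into shortening per protein, as estimates that depend on force and your assumed footprint.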